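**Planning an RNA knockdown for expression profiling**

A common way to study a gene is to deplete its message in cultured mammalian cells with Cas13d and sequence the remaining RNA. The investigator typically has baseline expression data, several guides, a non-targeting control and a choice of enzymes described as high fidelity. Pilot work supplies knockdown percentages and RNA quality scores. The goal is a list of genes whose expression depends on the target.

Let the target's abundance decide the enzyme. Target-bound Cas13d also cuts bystander RNAs, so abundant targets cause more collateral cleavage. Against them, DjCas13d can move hundreds of genes in both directions, whereas hfCas13d usually achieves similar knockdown with far fewer changes. CasRx is also strongly collateral.

Routine controls miss this. DjCas13d can leave rRNA looking intact, non-targeting guides never activate the enzyme, and extra replicates only make the artifact more significant.

1. Look up the target's expression in your cells. Treat the top 5% of transcripts as risky, including many housekeeping and cytoskeletal genes. Even one or two hundred transcripts per million can suffice, and no safe cutoff is known. For weak or moderate expression, either high-fidelity enzyme appears acceptable.

2. For abundant targets, choose hfCas13d, even at the cost of a few points of knockdown. If depletion is inadequate, try other guides. Weakening DjCas13d does not reliably make it safe.

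3. Before sequencing, co-express an untargeted fluorescent reporter. At 24 to 48 hours, calculate for each enzyme: ratio = signal with targeting guide ÷ signal with non-targeting guide. Values reproducibly below one suggest collateral cleavage, as do extra bands below 28S rRNA. A normal ratio does not prove specificity.

4. If libraries are limited, spend them on hfCas13d with targeting and non-targeting guides.

5. After sequencing, check whether reporter or Cas13d transcripts fell in targeted samples. If both enzymes gave similar knockdown, distrust changes unique to DjCas13d.

6. Confirm key hits without Cas13, because even hfCas13d can cause collateral damage with extremely abundant targets.

To compare intrinsic potency, first titrate the plasmids to equal protein levels, which may take severalfold less hfCas13d plasmid.

This ranking rests on transient transfection with few targets and cell lines, and results elsewhere are mixed. Check it in your own system, especially for viral delivery or tissues.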